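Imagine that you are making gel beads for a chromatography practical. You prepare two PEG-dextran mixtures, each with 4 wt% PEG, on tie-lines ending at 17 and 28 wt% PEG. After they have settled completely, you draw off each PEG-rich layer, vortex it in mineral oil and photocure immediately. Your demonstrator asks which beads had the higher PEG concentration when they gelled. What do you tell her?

Start by asking what was in the vortexed tube. When both aqueous phases are shaken together and cured at once, they seem to partly merge in composition, and overall PEG becomes the better guide. But you removed an equilibrated layer and dispersed it in oil. There was no dextran-rich phase left for it to mix with, and PEG stays in the water.

So read the phase diagram just as you normally would. Your droplets gelled at about 17 and 28 percent PEG, and you can tell her that the second batch was more concentrated.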